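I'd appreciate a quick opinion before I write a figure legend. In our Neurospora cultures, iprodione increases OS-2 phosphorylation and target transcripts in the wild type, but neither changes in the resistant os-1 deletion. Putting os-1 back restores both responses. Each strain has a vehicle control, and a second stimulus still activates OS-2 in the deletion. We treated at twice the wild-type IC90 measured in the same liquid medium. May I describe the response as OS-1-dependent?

Yes, go ahead with that description. Sensor tests become misleading when a drug is so far above its growth-inhibiting concentration that it reaches the pathway another way, allowing even a resistant mutant to respond. Your dose is only twice the IC90, it clearly activates wild type, and the deletion stays flat, so that concern does not apply. Plot each strain against its vehicle control, with wild-type resting levels visible. State that the response requires OS-1 at this concentration, and give the medium, culture age and exposure time.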